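Equal parts of rich broth and faecal supernatant, I read, let mouse gut bacteria incorporate the DNA label EdU about as well as pure broth does. In the diluted supernatant alone, hardly any label, probably because they can't replicate there. The click chemistry used for detection could easily take the blame.

Then there is the skin yeast *Malassezia furfur*. A strain that stays pale on Tween 80 agar can make plenty of pigment on a malt and bile base. Lack of added sulfur is one possible reason. In both, a poor diet impersonates a poor performer.

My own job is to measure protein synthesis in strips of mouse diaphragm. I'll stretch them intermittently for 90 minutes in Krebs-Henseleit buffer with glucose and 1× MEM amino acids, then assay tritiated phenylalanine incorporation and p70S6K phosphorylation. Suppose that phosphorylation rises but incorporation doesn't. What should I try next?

I too would be judging productive capacity on one restricted recipe, where any missing ingredient could set the ceiling. My buffer would be the supernatant or the Tween agar, and labelled protein the DNA or pigment. I might write off a responsive muscle, or waste mice on harder stretches.

In mouse extensor digitorum longus, this buffer can permit stretch-induced mTOR signalling without a detectable synthesis increase, while high-glucose DMEM supports both. So my blot wouldn't clear the medium. Diaphragm needs its own test, and the limiting nutrient isn't known even for the limb muscle. I'll run resting and stretched strips in buffer and in full DMEM side by side, changing the baths every 30 minutes. If the medium is responsible, stretch should raise incorporation more clearly in DMEM.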